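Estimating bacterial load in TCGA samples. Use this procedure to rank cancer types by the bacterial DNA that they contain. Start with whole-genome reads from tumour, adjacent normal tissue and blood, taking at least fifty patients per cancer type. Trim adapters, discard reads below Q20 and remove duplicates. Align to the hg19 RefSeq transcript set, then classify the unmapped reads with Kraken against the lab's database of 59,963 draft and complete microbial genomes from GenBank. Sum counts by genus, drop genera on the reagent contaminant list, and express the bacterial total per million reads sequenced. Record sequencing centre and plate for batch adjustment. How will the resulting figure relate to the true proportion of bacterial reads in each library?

I first ask what gets counted: any read that escapes human alignment and shares short exact sequences with something labelled bacterial. These are whole-genome reads, but the filter contains only transcripts, covering a few percent of the genome. Almost all intronic and intergenic DNA will pass, so well over 90% of the human reads are likely to reach Kraken.

Would they simply remain unclassified? Many would, but draft microbial assemblies contain stray human sequence, especially repeats. The database as described has no human genome to compete for those matches, so Kraken will assign them to bacteria.

I can compare rough sizes. In a billion-read library, misassigning just 0.1% gives about 1,000 false bacterial reads per million. True levels in blood and many tumours are plausibly a few per million or less. A completely sterile sample would therefore appear rich in bacteria. The reagent list cannot remove errors spread across contaminated reference genomes, and batch adjustment cannot remove a background present in every library.

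I expect the figure to overestimate the true proportion greatly, often by orders of magnitude, with rankings largely reflecting human repeat content, read length and library preparation. I would instead align to a complete human genome, such as T2T-CHM13 together with GRCh38, then classify against a cleaned database that includes human and vector sequences. I would also check that hits spread across each bacterial genome, and run simulated human-only reads through the pipeline to measure the remaining background.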